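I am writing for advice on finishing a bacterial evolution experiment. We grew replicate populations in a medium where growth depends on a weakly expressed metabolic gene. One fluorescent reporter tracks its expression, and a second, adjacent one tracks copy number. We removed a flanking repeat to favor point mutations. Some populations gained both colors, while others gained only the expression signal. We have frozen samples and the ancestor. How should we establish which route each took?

Measure the copy number of the metabolic gene directly, above all in populations that gained only one color. A brighter copy marker supports amplification, but a steady one cannot exclude it. Duplications still form after a repeat is removed, and selection has no reason to favor those that include the marker. A particular substitution arises at only about 10^-10 per cell per generation, so even unusual duplications ending between gene and marker can compete.

1. Streak each candidate population and choose one bright colony and one resembling the ancestor. Keep growth without selection short, since amplified arrays shrink readily.
2. Run qPCR with one amplicon inside the selected gene and another at a distant single-copy locus. Check that both efficiencies are close to 100%. Calculate ΔCt as target Ct minus reference Ct, and ΔΔCt as clone ΔCt minus ancestor ΔCt. Copy number is 2^(−ΔΔCt). Use several ancestral preparations to set the range for one copy.
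3. Sequence the promoter of every clone you assay, including amplified ones.
4. Read expression under nonselective conditions, where growth differences will distort it less. Subtract background, calculate the fold increase over the ancestor, and divide by copy number. Extra copies with a quotient near one indicate amplification alone. A clearly higher quotient suggests a further mutation.
5. Withhold a label from single-copy clones with ancestral promoters while you search further upstream and for trans-acting changes.
6. Rebuild candidate promoter mutations in the ancestor to confirm their effects. Sequence duplication junctions to establish boundaries, which qPCR and color can only imply.

To judge what to expect, measure growth against inducible expression in your selective medium. Early saturation means amplification may suffice and hold back promoter mutants, whereas higher demand allows both together. If baseline expression is too low for doubling to help, amplification may fail. The evidence for these patterns comes from short-term evolution at one locus, so determine your own proportions.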